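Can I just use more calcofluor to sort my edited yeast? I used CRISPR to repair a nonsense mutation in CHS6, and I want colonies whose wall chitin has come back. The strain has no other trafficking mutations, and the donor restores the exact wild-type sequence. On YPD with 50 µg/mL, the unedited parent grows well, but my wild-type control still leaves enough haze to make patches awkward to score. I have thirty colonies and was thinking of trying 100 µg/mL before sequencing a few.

Yes, go ahead with YPD at 100 µg/mL.

Raising the dose causes trouble when you are looking for modest chitin recovery among strains with additional trafficking mutations. A partial suppressor may look resistant on YPD at 50 µg/mL, while at 100 µg/mL another mutant may be inhibited without having gained chitin. For that job, you would switch to synthetic complete medium buffered to pH 7.0 and stay near 50 µg/mL.

Your donor restores wild-type CHS6 in a strain with no second trafficking defect. A repaired colony should recover normal chitin, and an unrepaired one should behave like its parent. You are scoring a large difference in a single background, which higher doses handle well.

Spot tenfold dilutions of the colonies beside the parent and wild type, on plates with and without dye. Incubate at 30°C and look on days two and three. Provided the parent still grows well, choose colonies that are inhibited like wild type and healthy without dye. Then sequence the locus as you planned.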